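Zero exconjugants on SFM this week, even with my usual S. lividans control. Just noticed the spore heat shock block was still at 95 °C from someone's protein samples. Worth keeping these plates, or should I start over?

Start over. Ten minutes or so at 95 °C kills Streptomyces spores, which would explain the blank control too. The plates aren't worth waiting on unless you're unsure the block was that hot when you used it.

Set up donor cultures tonight and take a fresh spore aliquot, as any stock that stayed out of the block is unaffected. Heat shock in 2×YT at 50 °C for ten minutes, checking first with a thermometer in a tube of water because blocks cool slowly.

Include S. lividans again, and spot some spores on nonselective agar before and after heating. If the heated spores grow but the control is still blank, look next at the donor and overlay.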